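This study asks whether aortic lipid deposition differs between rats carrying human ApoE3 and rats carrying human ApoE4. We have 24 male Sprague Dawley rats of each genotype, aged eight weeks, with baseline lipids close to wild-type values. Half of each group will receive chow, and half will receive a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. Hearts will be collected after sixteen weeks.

The usual approach is to feed the full diet and compare lesions at the end, which fails if the animals cannot clear the lipid load. In ApoE knockouts, this formula can kill the entire group within two weeks, apparently through sudden pulmonary edema, and it can also be lethal to ApoE2 rats. Those genotypes need chow or a milder diet piloted for survival.

Our rats carry ApoE3 or ApoE4, which support lipoprotein clearance, and such rats tolerate this diet for months. We will therefore feed it as planned. Because results are mixed across laboratories, we will confirm tolerance through routine welfare checks.

We will cut ten frozen sections about 180 µm apart through each aortic valve and stain them with Oil Red O. Each rat's score will be the mean across sections of 100 × stained plaque area / root area. We will model these scores by genotype, diet and their interaction. The interaction, reported with its confidence interval, will show whether the diet adds more disease in one genotype.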